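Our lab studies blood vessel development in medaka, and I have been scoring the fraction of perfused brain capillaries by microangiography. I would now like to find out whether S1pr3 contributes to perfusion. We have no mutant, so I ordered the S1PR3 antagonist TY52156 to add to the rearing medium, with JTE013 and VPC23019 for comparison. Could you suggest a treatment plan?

Establish what each compound blocks in medaka first, because the catalog targets describe mammalian receptors. Zebrafish show how far those labels can mislead. There, 100 µM TY52156 behaves as a selective S1pr1 blocker, 50 µM VPC23019 appears to inhibit S1pr1, S1pr2, S1pr3a and S1pr5a, and 50 µM JTE013 does not reverse S1pr2 overexpression. That evidence is limited and cannot be transferred to medaka either.

1. Find out which S1P receptors medaka brain vessels express, and make mRNA for those and for each drug's supposed targets.
2. Inject each mRNA separately at the one-cell stage, adjusting the amount until it causes a reproducible defect. A receptor without a scorable defect cannot be assessed this way.
3. Divide each batch between vehicle and a concentration series of each drug. Treat from early gastrulation until scoring, following medaka staging.
4. Compare the proportions affected. You need a drug and dose that rescue S1pr3 overexpression alone.
5. Use that treatment for angiography, and confirm any effect by CRISPR knockout. If no compound qualifies, rely on the knockout.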